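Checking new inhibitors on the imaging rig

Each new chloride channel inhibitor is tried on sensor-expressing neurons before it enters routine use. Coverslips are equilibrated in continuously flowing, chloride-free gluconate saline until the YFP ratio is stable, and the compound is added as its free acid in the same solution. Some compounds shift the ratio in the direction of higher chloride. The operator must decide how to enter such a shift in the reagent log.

1. Read the bath composition before interpreting the shift. In ordinary saline, an inhibitor can depolarize neurons and drive real chloride entry through unblocked pathways, so an increase there calls for a low-chloride repeat and a voltage recording. This bath contains no chloride to enter at any voltage. Treat the shift as a probable pH or optical artifact, and proceed without patching.
2. Apply matched vehicle, and measure the pH of the final drug solution. This catches solvent effects and preparation errors.
3. Repeat the application on sister cells loaded with a pH indicator. Acidification quenches YFP much as chloride does, so a fall in pH with the same time course supports that explanation.
4. Image the compound over untransfected cells at the usual settings, and check its absorbance at the imaging wavelengths. A colored or fluorescent drug can distort one channel more than the other.
5. Log the shift as sensor interference, giving the concentration, size and likely source. Later users need these details to choose their controls.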